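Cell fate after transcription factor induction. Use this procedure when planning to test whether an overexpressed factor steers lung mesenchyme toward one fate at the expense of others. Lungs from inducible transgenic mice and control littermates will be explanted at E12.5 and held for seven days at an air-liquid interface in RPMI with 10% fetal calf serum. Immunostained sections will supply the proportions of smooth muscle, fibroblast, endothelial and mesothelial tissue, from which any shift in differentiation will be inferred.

A claimed fate shift is only as good as the markers behind it. In week-long cultures of this kind, WT1, ALDH1A2 and KDR fail to give their in vivo patterns even without a transgene. Pictures, without counts, are the basis for this, and the mechanism is unsettled. Taken at face value, such staining could suggest that mesothelium or endothelium had turned into something else.

1. Grow several independent control explants for seven days, with the inducer. The markers must be tested under the conditions in which you will score them.
2. Process these identically to uncultured E14.5 lungs and uncultured lungs of roughly the explants' total age. The first set checks technique, since all three markers work there, and the second checks maturity.
3. Stain everything in one run for WT1, ALDH1A2, KDR, EMCN and your remaining markers, and score the controls blind. This keeps batch differences and expectations out of the judgment.
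4. Read the uncultured tissue first. Failure at E14.5 means the staining needs work. If older lungs differ in the same way as explants, age may be responsible.
5. Admit a marker only if it labels its expected structure in both control explants and uncultured lungs, because otherwise its signal cannot stand for a cell type. Expect ACTA2 and TAGLN to serve for smooth muscle, EMCN for endothelium and POSTN for fibroblast matrix.
6. Do not use explants to time S100A4 expression in bronchial smooth muscle. Its pattern is broadly preserved but not completely, though only informal observation supports that mismatch.
7. Express each accepted marker relative to total tissue area. Dividing by the sum of all markers would let one failed stain distort every proportion.

These steps may leave you with no mesothelial marker. Base the differentiation analysis on the compartments that pass, and if the lining cannot be reliably recognized in control explants, assess it in uncultured E14.5 lungs induced in vivo.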